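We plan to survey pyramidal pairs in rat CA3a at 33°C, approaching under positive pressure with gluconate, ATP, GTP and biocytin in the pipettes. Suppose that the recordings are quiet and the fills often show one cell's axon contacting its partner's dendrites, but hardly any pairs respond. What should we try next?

Most people would blame severed axons, but frequent contacts between your silent pairs would argue against that.

Notice instead that every cell meets your measuring solution before giving any data. Tools that touch living tissue can change its function while everything looks healthy. Strongly expressed calcium indicators, for example, can make mouse dentate neurons overexcitable, possibly by buffering calcium. Your pipettes could err the other way, making a connected network seem sparse.

Whole-cell recording can mask these CA3 connections, possibly because approaching pipettes shed ATP and GTP. Elsewhere in rat CA3, standard solution gives 1% or less, against 4–5% without nucleotides or by voltage imaging, although the size of the gap is uncertain and CA3a may differ. Next, interleave your recipe with one lacking both nucleotides, in separate matched slices, testing about 500 directions each. Limit pressure and repeated approaches, and track rundown. If masking is responsible, detection should rise.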